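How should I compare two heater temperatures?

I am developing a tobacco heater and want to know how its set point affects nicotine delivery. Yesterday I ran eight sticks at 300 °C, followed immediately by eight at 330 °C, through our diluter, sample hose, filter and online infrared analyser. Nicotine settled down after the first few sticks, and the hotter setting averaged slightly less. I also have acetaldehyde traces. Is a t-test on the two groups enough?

Repeat the comparison with a cleaned hose and new filter before each setting, and use the earliest sticks after each cleaning. Heated-tobacco condensate can become a growing nicotine sink, making later sticks read low and late. All your hotter sticks met a path already coated by eight others, and no t-test can separate that from temperature. The settling may have been the loss developing.

Your existing traces offer a check. For every stick, subtract the time of the acetaldehyde maximum from that of nicotine. They should initially coincide. A widening gap with shrinking nicotine areas points to deposits. End future runs before either change begins, trying three sticks at first.

Alternate settings across several such runs. For each stick, integrate nicotine mass concentration above background through the tail, then multiply by total diluted flow at the same temperature and pressure. Apply your test to the run means.

Evidence for this behaviour is limited, so verify that cleaning brings back both signal and timing. A cigarette control cannot settle it, because cigarettes may read steadily on the same equipment.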